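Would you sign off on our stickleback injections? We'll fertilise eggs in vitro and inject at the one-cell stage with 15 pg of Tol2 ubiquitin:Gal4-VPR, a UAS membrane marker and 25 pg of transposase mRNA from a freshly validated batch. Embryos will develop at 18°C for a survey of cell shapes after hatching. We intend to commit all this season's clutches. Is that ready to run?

Degraded transposase mRNA is the commonest worry, but yours is freshly validated. I hesitate instead over staking everything on prolonged, unrestricted production of a foreign activator. Proteins introduced just to operate a label can injure the animal well after the label appears. Early fluorescence could thus encourage you to use up the season's eggs before any losses become clear.

In zebrafish, your dose of Gal4-VPR kills almost all embryos, yet most tolerate VPR fused to QF's DNA-binding domain. No one knows why, and sticklebacks need their own test. Spend a few clutches comparing the two at 1, 3, 7.5 and 15 pg, with transposase and matching reporters. Include transposase-only and frameshifted-driver controls, and count healthy, labelled fry after hatching. If Gal4 leaves hardly any, more clutches won't fix it, so switch drivers or restrict expression before committing the rest.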